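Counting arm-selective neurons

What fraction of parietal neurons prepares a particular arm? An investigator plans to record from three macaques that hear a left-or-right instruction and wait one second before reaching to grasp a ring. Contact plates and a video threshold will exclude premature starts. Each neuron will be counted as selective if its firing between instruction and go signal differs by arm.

Such a count may include responses to movement, because accepted trials can retain slight motion that predicts the instructed side. Not every animal shows this, and the known cases number just one.

Before counting, store continuous motion relative to a pre-cue baseline. Decode the instruction from it in each animal, over cue and delay, with a cross-validated linear classifier. If accuracy resembles that for shuffled labels, report the usual fraction. If it is reliably higher, recount in motion-matched trials and equal-sized random subsets, and exclude selectivity that disappears only with matching.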